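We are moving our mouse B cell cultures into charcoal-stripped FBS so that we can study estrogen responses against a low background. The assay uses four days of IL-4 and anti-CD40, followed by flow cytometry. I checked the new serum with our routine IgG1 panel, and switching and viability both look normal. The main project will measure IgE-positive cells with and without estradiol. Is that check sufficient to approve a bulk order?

**Best answer:** Test IgE itself before ordering. Ordinary FBS provides glucocorticoids that promote IgE switching, and charcoal removes steroids broadly. Even two six-hour periods without serum depress IgE with little change in IgG1, so your panel could miss the loss. A similar effect from stripped serum is plausible but untested.

Divide cells from each mouse among ordinary serum, stripped serum, and stripped serum with a corticosterone titration. Match solvent and, ideally, the parent serum lot. Include 100 ng/mL and several lower doses, since that starting amount applies to short gaps and continuous exposure may need less.

On day 4, treat with 0.1% trypsin for one minute to remove receptor-bound IgE, quench with cold serum, then fix and stain both isotypes intracellularly.

If stripping lowers IgE, divide the percentage points regained with corticosterone by the points lost through stripping. Pick the dose that brings this ratio near one, and use it with and without estradiol. As a check on the explanation, a nontoxic dose of the receptor antagonist mifepristone in ordinary serum should reduce IgE and spare IgG1.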